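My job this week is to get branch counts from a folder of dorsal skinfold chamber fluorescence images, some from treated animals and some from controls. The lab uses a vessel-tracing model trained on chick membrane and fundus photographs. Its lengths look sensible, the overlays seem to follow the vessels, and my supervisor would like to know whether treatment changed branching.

A quick answer could mistake wider vessels for more branches. This model can trace one thick vessel as a mesh and count forks repeatedly, reaching roughly tenfold overcounts while length still agrees. That estimate is loosely established, so I need to check here. I'll hand-mark junctions around the widest vessels first, then magnify their overlays, expecting one centerline each and one marker per fork. I'll compare automated/manual ratios for those regions between groups. If false junctions are common or uneven, I'll count by hand.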